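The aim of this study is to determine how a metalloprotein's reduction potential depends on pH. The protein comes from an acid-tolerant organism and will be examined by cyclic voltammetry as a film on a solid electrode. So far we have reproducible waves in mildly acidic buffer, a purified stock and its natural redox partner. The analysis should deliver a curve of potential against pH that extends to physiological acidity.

These waves arise from molecules exchanging electrons while in contact with a surface. That contact can make acid irreversibly damaging even when the dissolved protein is stable, so a single film carried through every buffer may stop reporting on native protein. We will establish the usable range for this protein on this surface.

1. We will gather all essential data in the buffer where the wave is steady.

2. We will lower pH in small increments, with a fresh film each time, and return every film to the original buffer. Recovery equals the baseline-subtracted peak area afterward divided by that beforehand. Controls will undergo matching exchanges without a pH change. Recovery clearly below theirs marks the limit.

3. We will treat a collapsed wave as potentially permanent. Its remnant will supply no midpoint, and unrecovered films will not be reused.

4. At the failing pH, we will examine dissolved protein by circular dichroism and visible absorption. We will repeat the voltammetry beneath a dialysis membrane to prevent escape, and add salt to test for reversible electrostatic effects. Normal spectra with continuing loss implicate the electrode.

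5. Surface infrared spectra will distinguish absent protein, which loses its amide bands, from altered protein, whose bands may shift. Reorientation also shifts bands, so we will read them alongside electroactivity.

6. Below the limit, we will try preincubating the protein with equimolar partner, provided the partner tolerates the surface. We will trap both under the membrane and scan near 2 mV/s, because fast scans can hide mediation. Controls will be each protein alone, a non-partner and a redox-inactive variant. The mediated peak's position reflects kinetics and will stay off the midpoint curve.

Evidence for this failure is narrow, and structural distortion is its probable rather than proven cause. Our recovery measurements will decide whether it affects this system.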